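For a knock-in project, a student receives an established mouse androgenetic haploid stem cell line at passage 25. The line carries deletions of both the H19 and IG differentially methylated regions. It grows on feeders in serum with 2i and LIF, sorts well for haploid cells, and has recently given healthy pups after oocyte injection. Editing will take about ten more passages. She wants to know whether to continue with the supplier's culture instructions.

Continue with the supplier's medium, and edit, sort and inject as usual.

Question 1. When does the choice of medium threaten a project like this?

It does so when the line depends on paternal methylation at the H19 and IG regions. That methylation is lost in 2i, and it also fades in serum when a Src inhibitor replaces the MEK inhibitor (a2i). Such lines are derived in a2i/LIF, with serum for the outgrowth and one or two passages, and are then kept in serum-free N2B27 with a2i/LIF.

Question 2. Which fact settles the present case?

Both regions have been deleted. The deletions largely mimic the effect of paternal methylation on nearby genes, and no methylation remains to be lost at those sites. Rederiving the line or changing its medium to protect them would accomplish nothing.

Question 3. What should she check before injection?

She should confirm the knock-in and both deletions by genotyping, check the karyotype, and sort for haploid cells. These are the ordinary checks for an edited clone of this line.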